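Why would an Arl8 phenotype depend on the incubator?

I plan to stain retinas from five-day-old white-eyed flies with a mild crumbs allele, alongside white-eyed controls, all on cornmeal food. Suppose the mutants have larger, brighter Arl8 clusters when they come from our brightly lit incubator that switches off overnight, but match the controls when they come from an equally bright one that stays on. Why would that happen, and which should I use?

The Arl8 difference between these genotypes depends on the lighting, which affects controls as well as mutants. Bright days with dark nights can enlarge and brighten the mutant's clusters without obvious rhabdomere loss. Constant bright light makes controls form clusters too, so the difference disappears. Constant darkness also erases it.

The change requires light and dietary carotenoids, but the reason is unsettled. Bright light may load the degradative pathway through rhodopsin turnover, or the defect may need only a daily cycle.

Don't dim the lamps to protect the white eyes, since that may hide the change. The minimum effective brightness is unknown, and anecdotally even the normal alignment of Arl8 near control rhabdomere bases is reliable only with bright days.

Keep both genotypes on your cornmeal food at 25°C for five days, dissect about six hours after lights-on, and confirm intact rhabdomeres with an actin stain. Normalize spot size and intensity to parallel controls. Use the incubator that switches off, set to 12 hours at 2,100–2,500 lux and 12 hours of complete darkness.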